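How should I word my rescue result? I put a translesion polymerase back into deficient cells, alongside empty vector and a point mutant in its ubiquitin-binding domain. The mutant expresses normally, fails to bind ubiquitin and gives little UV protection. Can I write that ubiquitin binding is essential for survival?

Not yet, because breaking a domain can hurt more than removing it. Polη UBZ point mutants can load poorly onto chromatin, while a nuclear-targeted truncation lacking the domain still rescues considerably. Add a folded, active, nuclear deletion construct and a full-length control mutated in any PCNA-binding motif it loses. Compare survival and chromatin fractions, with and without UV. If your mutant loads poorly and rescues worse than the deletion, that extra defect isn't due to lost binding, which they share. Estimate the domain's approximate contribution from the deletion versus its control.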